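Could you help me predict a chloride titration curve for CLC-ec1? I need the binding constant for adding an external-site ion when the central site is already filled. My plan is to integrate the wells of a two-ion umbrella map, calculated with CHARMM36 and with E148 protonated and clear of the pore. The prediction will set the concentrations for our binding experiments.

Your well depths will come from windows that average only the protein conformations they reach. Here that matters for F357, a backbone ligand. The well you want to integrate is present with its χ1 restrained near −160°, but absent near −70° or in short windows with χ1 free. At room temperature, each 1.4 kcal/mol of error moves your constant about tenfold.

Start with a conditional map at each angle, using 500 ps windows at 0.5 Å intervals, a 20 kcal/mol/Å² ion bias, and a 50 ps discard. Binding shifts the rotamer preference, so cross-check with χ1 profiles at each occupancy, started from both rotamers, at 10° intervals and 20 kcal/mol/rad².

Neither conditional map gives your constant, because each omits the cost of adopting its rotamer. Bias χ1 and the ions jointly until both starts converge, then integrate exp(−W/kT) over χ1. Calculate the constant from that distribution with your usual bulk reference and standard-state correction, and choose your concentrations from it even if binding comes out weak.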